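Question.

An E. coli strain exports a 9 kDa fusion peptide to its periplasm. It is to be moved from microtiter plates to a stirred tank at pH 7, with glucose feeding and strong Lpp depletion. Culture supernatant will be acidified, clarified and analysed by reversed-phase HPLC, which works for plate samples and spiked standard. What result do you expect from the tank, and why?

Model answer. The extraction has been proved only on material other than the real sample. If a target lies behind a tighter barrier than any in the test material, it can seem absent. In living kidneys, for example, calcium dye injected under the capsule labels proximal tubules but probably fails to reach collecting ducts, which then look unresponsive.

Here the likely barrier is the outer membrane vesicles shed by strongly depleted cells. They probably keep the peptide from being extracted by acid. I expect a severe underestimate, possibly almost no peak, which would be mistaken for failed scale-up.

Neither a good spike nor success in plates shows that acid recovers peptide from tank samples. Titer should be measured by heating whole supernatant in SDS sample buffer and running Tricine SDS-PAGE, with purified standards on every gel. A clear band alongside little HPLC signal points to failed recovery. The gel value should be reported until both methods agree on reactor samples throughout the run.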